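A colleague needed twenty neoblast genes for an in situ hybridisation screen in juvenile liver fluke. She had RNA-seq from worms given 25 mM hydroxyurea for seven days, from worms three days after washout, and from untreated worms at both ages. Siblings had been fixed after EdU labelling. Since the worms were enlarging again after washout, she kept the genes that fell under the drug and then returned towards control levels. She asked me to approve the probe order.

Hold the order, because the second filter probably discards the genes she wants. After a week at this dose, body growth restarts within three days, but EdU-positive nuclei can remain at roughly a seventh of the untreated number. Transcripts confined to those cells should remain depleted too. Her list is likely to favour genes that follow general growth or relief from drug stress.

She should rebuild it as follows. First, count the EdU-labelled siblings, comparing only groups with matching labelling schedules. Next, divide each gene's treated expression by its untreated expression at the same age. Use nanos and argonaute to judge how large a decrease to expect, since mRNA need not fall in proportion to cell counts. Provided that labelling and markers are still low after washout, pick the twenty from genes that fall with the markers and stay down.

Evidence for the failed recovery is limited, and persistently low transcripts are a prediction from cell counts. If her siblings show restored proliferation, the rebound filter can stand. Otherwise it belongs in a separate experiment at a dose verified to be reversible.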